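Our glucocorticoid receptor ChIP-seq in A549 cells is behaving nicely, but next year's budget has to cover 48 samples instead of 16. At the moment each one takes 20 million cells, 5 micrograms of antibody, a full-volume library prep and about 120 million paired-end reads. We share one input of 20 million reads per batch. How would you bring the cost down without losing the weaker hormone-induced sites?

I'd cut ChIP sequencing to about 40 million reads per sample and spend a little of the saving on a deeper input. At that depth, 48 samples take the same total reads as your current 16. Your 20 million read input may already be limiting weak-site detection, because MACS2 by default scales the larger library down to the smaller. Bring it to at least 40 to 50 million, and keep sharing it among samples with the same treatment and chromatin preparation.

Test this first on the data you have. Downsample two good replicates to 60, 40, 30 and 20 million reads, counting reads or pairs consistently, and see how well the weakest quarter of your reproducible induced sites keep their fold changes and significance. Choose the lowest depth that preserves them. For the real experiment, count reads over one consensus peak set and test with DESeq2 or edgeR, so a weak site needn't be called in every sample. Normalise to library size or background bins, since hormone increases binding globally.

Next, move to half-volume library preps, which usually work well and halve that reagent cost. Use unique dual indexes, pool everything, and get quotes for a larger flow cell with paired 50-base reads. A shallow first run lets you rebalance the pool and drop failures before buying the full depth.

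Antibody is worth one small titration. Compare your current conditions with 10 million cells and 2.5 micrograms, using qPCR at a strong site such as FKBP5 or PER1, three weak sites and a negative region. Adopt the smaller IP only if weak-site enrichment holds and the library needs no more than one or two extra PCR cycles. Otherwise keep the cells, which are cheap and protect library complexity. Buy one antibody lot for the year.

If the budget is still tight, drop a time point or dose before dropping below three replicates, and keep vehicle and hormone pairs in the same batch.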